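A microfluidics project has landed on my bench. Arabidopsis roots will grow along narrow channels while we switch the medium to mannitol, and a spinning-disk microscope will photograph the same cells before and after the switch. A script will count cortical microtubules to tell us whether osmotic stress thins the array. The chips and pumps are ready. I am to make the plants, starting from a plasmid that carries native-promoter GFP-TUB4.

The script can count only the microtubules that take up the fusion. Wild-type GFP-TUB4 enters them in aerial organs but remains mostly soluble in roots, whatever chamber or camera I use. My baseline would look depleted before any mannitol arrived. I can't expect a lucky insertion to solve that, and moving to 35S would cost growth and survival.

My first task is therefore to make the T166A substitution, numbered from the tubulin's methionine rather than GFP's. Alanine at that position greatly improves root incorporation, and the rest of the plasmid can stay.

I'll put roots from around ten independent lines into the chips and keep those with clear filaments in control medium. The readout will be crossings along a transect divided by its length. Tubulin immunostaining of parallel samples should tell me whether any drop reflects lost polymer or merely lost label.

Healthy growth has only been described qualitatively, so I'll score root length, skewing and twisting against nontransgenic seedlings. The reporter's dynamics are also unvalidated, which means any disassembly rates will need a second marker.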